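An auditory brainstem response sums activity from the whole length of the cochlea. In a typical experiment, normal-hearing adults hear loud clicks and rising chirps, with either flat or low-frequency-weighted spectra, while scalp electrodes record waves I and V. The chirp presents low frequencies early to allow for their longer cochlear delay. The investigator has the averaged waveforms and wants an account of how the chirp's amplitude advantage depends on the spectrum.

At high levels, a basal place responds both to its own frequencies and to much lower ones. As a simplified model, give these contributions amplitudes a and b. A click delivers them together, producing a + b. A chirp separates them by a phase θ, producing √(a² + b² + 2ab cos θ), which cannot be larger. The fractional loss grows as b rises toward a.

A pink spectrum raises b relative to a without improving the percentage apical gain. It therefore yields less chirp benefit than white, even for wave V. Shifting whole click responses preserves a + b and misses this.

Each region must consequently be measured with both stimuli, matched in spectrum and energy. Record in quiet and in spectrally matched noise highpassed at 8, 4, 2, 1 and 0.5 kHz, then subtract successive responses. Align click and chirp within each band, integrate absolute amplitude over about 2–5 ms (wave I) and 5–9 ms (wave V), and compute 100 × (chirp − click)/click, bootstrapping over listeners.

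Pure synchronization predicts no negative values. The mechanism remains inferred, but reliably negative basal values establish a competing effect.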